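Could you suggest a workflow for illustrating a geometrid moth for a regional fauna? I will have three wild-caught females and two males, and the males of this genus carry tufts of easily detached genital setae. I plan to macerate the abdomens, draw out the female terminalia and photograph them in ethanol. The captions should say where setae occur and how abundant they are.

The usual practice is to photograph only the extended preparation, but that misses anything that fell out on the way. In the mimallonid Micrallo minutus, a female pouch packed with loose setae loses most of them during extension. Your males' detachable tufts make a similar loss worth checking for.

Before any brushing or flushing, photograph each female retracted. Repeat the same view after handling in ethanol alone and after slow extension, counting shed setae each time. If any escape, try photographing ahead of the step responsible, and collect them in a labeled vial for each side. Keep separate dishes and tools for each sex. Compare length, thickness and shape with the setae of both sexes, and search any pouch for sockets.

If your observations support it, you could safely write, "Loose setae resembling the male's were present before extension." Writing "males deposit setae during mating" would claim more than resemblance shows. Base the captions on both states if you find lodged material, and otherwise finish your routine preparation.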